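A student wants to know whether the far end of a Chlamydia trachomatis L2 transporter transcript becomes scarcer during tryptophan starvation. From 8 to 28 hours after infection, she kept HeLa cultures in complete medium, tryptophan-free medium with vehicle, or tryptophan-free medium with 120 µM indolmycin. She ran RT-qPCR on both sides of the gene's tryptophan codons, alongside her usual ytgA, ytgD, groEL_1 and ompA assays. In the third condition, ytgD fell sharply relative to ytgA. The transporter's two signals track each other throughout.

Calculate the ordinary 3′:5′ ratio and, if the replicates agree, report that no polarity was detected. The existing cultures are sufficient.

The calculation follows from how a Ct arises. A target starting at N copies reaches roughly N × 2^c copies after c cycles. It crosses the detection threshold T at cycle Ct, so N = T × 2^(−Ct). Dividing the downstream amount by the upstream amount gives, apart from a constant for the two assays:

R = 2^(Ct5′ − Ct3′)

RNA input cancels because both sites are measured in the same cDNA. Dividing treated R by complete-medium R cancels the assay constant too. Selective loss of downstream RNA pushes this quotient below one.

A quotient near one can mislead when starvation relies on medium withdrawal alone, which can induce trpRBA and persistence without causing detectable polarity. Here, however, one arm received indolmycin, which blocks tryptophanyl-tRNA charging, and its fall in ytgD:ytgA shows a known polarity response. The analysis can proceed normally.

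1. Confirm that primer efficiencies are 95–105%, since the derivation assumes doubling.
2. Compute R for each biological replicate and divide by the matching complete-medium value.
3. Compare indolmycin with vehicle to isolate the drug's contribution.
4. Estimate confidence intervals on the Ct differences, then convert them to fold changes to see how large a decline remains plausible.
5. Present ytgD:ytgA relative to complete medium, because ytgD is lower even without starvation. Show the groEL_1 and ompA controls beside it.
6. State the conclusion for this gene, these amplicons and this exposure.

A flat ratio is biologically reasonable, since even three consecutive tryptophan codons do not always make a transcript polar under harsh treatment.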